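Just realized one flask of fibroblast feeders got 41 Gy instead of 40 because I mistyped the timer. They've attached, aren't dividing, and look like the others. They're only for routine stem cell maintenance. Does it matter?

No, it doesn't matter, so use the flask as normal. The extra 1 Gy is only 2.5% over your target, which is within the usual dose uncertainty of a laboratory irradiator. Fibroblast feeders are routinely inactivated across a much wider range, roughly 30 to 80 Gy depending on the cells and the lab. The aim is to stop division while leaving them alive to support the stem cells, and yours are attached, arrested and looking healthy.

You can handle them just like the rest of the batch:

- Seed your stem cells at the usual density and keep the same feeding schedule, since there is nothing to compensate for.
- Use the feeders within your normal window, typically about a week after plating.
- Write 41 Gy in the record so that it matches the irradiator log.

There's no need for extra testing or a replacement flask. If the machine lets you store programs, saving the 40 Gy run will spare you typing the time again.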